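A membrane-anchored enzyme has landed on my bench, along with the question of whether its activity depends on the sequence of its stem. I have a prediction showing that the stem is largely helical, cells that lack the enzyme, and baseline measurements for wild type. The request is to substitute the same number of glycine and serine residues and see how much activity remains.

A quick answer from that one construct could blame the missing sequence for a defect caused by length. Residue for residue, a flexible chain reaches much farther than a helix, and too much slack can harm an enzyme, as can too little. Halving the linker may bring activity back.

So I need a minimal linker, one at 50–60% of the native count, and the full-count version. After normalizing activity to expression, I will compare the strongest with wild type. Complete rescue means the sequence is unnecessary for activity here, while one failed length tells me little.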